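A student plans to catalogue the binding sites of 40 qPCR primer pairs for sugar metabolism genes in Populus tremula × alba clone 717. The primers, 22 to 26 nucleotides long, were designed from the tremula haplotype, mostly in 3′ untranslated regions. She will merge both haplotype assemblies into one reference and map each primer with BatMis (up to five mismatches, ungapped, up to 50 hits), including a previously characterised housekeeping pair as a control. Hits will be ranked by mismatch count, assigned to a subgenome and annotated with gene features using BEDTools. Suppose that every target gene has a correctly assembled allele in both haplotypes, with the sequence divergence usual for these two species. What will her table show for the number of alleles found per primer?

BatMis reports sequences that match a primer base for base with at most five substitutions. At roughly one to a few percent divergence, an alba site will usually carry zero to two substitutions, which are easily tolerated.

Insertions and deletions behave differently. An indel shifts the remaining bases out of register, making about three quarters of them mismatch. One near a primer end may pass, but a central one usually exceeds the allowance, and the result looks exactly like an absent allele. Indels are common in 3′ untranslated regions. Assuming roughly one per 200 to 400 bases, about 5 to 10 of the 80 sites would contain one, and perhaps half would be lost. A well-behaved housekeeping pair would not reveal this.

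Unrelated sequence can also supply hits. Five mismatches in a 22-mer permits hundreds of chance matches in roughly 800 Mb, and poplar paralogues add closer ones. Ranking and gene annotation should separate most of these, provided the 50-hit cap retains the best matches, but an alba hit counts as an allele only at the corresponding locus.

The table should therefore show two alleles for most primers, but only the tremula allele for a handful, roughly two to six, even though every alba allele exists. She should check each singleton, and each alba hit with clustered end mismatches, by gapped alignment of the whole amplicon to the alba gene. Those sites should be recorded as indel-disrupted where confirmed, and the primers redesigned if both alleles must amplify equally.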